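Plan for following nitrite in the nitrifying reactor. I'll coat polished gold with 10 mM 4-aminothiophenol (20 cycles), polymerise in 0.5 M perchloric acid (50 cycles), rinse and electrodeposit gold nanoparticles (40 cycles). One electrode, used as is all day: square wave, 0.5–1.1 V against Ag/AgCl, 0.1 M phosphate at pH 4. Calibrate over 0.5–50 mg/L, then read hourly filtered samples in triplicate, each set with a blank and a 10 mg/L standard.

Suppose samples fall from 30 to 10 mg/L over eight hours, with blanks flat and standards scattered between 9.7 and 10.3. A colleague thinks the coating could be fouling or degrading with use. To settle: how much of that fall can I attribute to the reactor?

Your colleague's mechanism is reasonable, since repeated sweeps to 1.1 V could oxidise the film or alter the gold, and reactor organics could adsorb. But turning a steady 30 mg/L into an apparent 10 would require losing about two thirds of the sensitivity. Your 10 mg/L standard, read on the same surface, would then approach 3.3 mg/L. It stays within 3% of its value, and the flat blanks exclude a rising background that might disguise the loss. Damage confined to the top of the range would not explain it either, because you read the high samples just after calibration and the final ones at the standard's concentration.

If the answer nevertheless proved wrong, I would work back to something that happens only in the samples, which clean standards cannot see. Reactor liquor might shift the pH in the cell, suppress the response reversibly or contribute an overlapping oxidation current. A constant suppression would alter the absolute concentrations but preserve the threefold fall. To create that fall, suppression would have to change threefold during the day, or an interferent equivalent to 20 mg/L nitrite would have to disappear. That is unlikely in buffered samples from a nitrifying reactor, where ammonium and nitrate contribute essentially no current under these conditions. Spiking an early and a late sample would check recovery if you need tight absolute values.

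The standards also cannot see nitrite lost between sampling and measurement. However, filtration removes most of the nitrifiers, and decomposition at pH 4 is slight over a few minutes. Similar handling each hour would not produce a progressively larger loss.

You can attribute essentially the whole 20 mg/L fall to the reactor. The scatter in the standards allows roughly 1 mg/L of uncertainty in that difference, and there is no sign of meaningful fouling or degradation over the eight hours.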